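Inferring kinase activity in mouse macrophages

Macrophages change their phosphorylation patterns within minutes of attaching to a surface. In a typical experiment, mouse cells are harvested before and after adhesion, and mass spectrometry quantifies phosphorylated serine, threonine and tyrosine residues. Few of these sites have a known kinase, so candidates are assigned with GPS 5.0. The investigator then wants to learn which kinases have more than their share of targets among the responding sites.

Different kinase models can give their highest scores to the same sites. A strict cutoff then keeps this common core and discards the sites that distinguish the kinases. For human GPS 5.0 tyrosine predictions, moving from a 15% to a 4% false-positive rate increases overlap, even between distant relatives. Training bias toward well-studied sites is a possible but unproven cause, and the direction must be checked afresh in mouse.

Score one mouse reference proteome without filtering, and retain known phosphosites. Build tyrosine substrate sets at 15%, 9% and 4%, and separate serine/threonine sets at 10%, 6% and 2%. For each kinase pair, divide shared sites by sites in either set. At every cutoff, count the kinases for which this Jaccard index reaches about 0.5 with any partner. Also check whether sites listed in more databases receive more kinases at high stringency, which suggests study bias.

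For each class, adopt the cutoff with the least overlap that still covers enough macrophage sites. Report kinases that remain strongly overlapping together. Distinct sets may still contain wrong predictions.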